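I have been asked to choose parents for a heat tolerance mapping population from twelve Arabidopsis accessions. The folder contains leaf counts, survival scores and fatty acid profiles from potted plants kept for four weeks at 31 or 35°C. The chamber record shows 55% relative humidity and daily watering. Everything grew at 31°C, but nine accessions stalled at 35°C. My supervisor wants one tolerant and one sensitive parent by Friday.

I cannot call those nine heat sensitive yet. Potted Arabidopsis needs humid air for weeks of growth above about 32°C, and with it can keep making leaves at 36°C. At 55%, water loss probably outran uptake despite the watering, so I could end up mapping sensitivity to dry air. I will repeat 35°C with at least 80% humidity throughout, logged at plant height, alongside a 55% group. That also checks the threshold, which has little formal testing behind it. I will choose parents from the differences that persist in humid air.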